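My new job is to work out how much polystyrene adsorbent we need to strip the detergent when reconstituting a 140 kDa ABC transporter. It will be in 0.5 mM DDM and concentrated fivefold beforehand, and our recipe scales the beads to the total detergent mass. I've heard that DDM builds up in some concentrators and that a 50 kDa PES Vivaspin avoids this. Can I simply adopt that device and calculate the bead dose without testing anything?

A quick calculation from 0.5 mM times the final volume would undercount the detergent and call for too few beads. It omits the DDM bound to the transporter, and in a 50 kDa cellulose Amicon it would also miss a roughly threefold rise in the buffer's DDM.

I can adopt the Vivaspin without comparing devices, as long as it holds the transporter. Protein-free 0.5 mM DDM passes it freely at this fold concentration. But my bead dose depends on the actual amount, laboratories differ, and protein or lipid may change retention, so I still need a measurement.

I'll spin buffer fivefold at our working temperature and compare feed with retentate by proton NMR, using the single proton at 5.34 ppm against 1 mM DSS, per proton and corrected for dilution. Retentate concentration times volume gives the free amount. I'll convert that to mass and add bound DDM, usually under 2 g per gram of protein.

I'll order the Vivaspins now, confirm the total once on real concentrate, and dose the beads from that figure plus any detergent added with the lipids.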